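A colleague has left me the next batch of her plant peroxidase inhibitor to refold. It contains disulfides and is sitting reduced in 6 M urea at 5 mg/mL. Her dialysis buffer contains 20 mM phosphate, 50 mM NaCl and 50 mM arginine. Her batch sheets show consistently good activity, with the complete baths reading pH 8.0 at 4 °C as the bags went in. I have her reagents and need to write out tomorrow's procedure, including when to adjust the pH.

I will dissolve everything, adjust the chilled buffer to pH 8.0 and refold as she did.

I would hesitate if the recipe's pH described only the phosphate before arginine free base was added. The real bath could then be around 10–10.5, and correcting it might remove alkalinity that was helping to prevent aggregation. That would call for comparing untitrated and titrated portions. Her readings, however, came from the complete baths at working temperature. This protein already refolds well at a measured 8.0, so there is no hidden rise to preserve.

Here is my order of work.

1. I will combine the phosphate, NaCl and arginine in about nine-tenths of the final volume, using the formula weights on her bottles. Once the solution reaches 4 °C, I will adjust it to 8.0, top it up and log the reading. I need enough for two baths.
2. I will make fresh 2 M and 1 M urea buffers and a urea-free buffer with 0.2 M arginine, following her preparation.
3. With the protein stirring on ice, I will slowly add an equal volume of 2 M urea buffer, then double the volume twice more with 1 M. That takes the urea through 4, 2.5 and 1.75 M.
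4. I will add half the resulting volume of the 0.2 M arginine buffer. The overall dilution is twelvefold, giving about 0.42 mg/mL, which is below my ceiling of 0.5.
5. I will dialyse in the cold for about 16 hours, replace the bath and allow another 6–12 hours.
6. I will read turbidity at 340 nm, centrifuge, and measure soluble protein and inhibitory activity under her assay conditions. A non-reducing gel will reveal any disulfide-linked oligomers.
7. If the activity matches her records, I will confirm that an aliquot stays soluble and active in storage buffer, then exchange the remainder.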